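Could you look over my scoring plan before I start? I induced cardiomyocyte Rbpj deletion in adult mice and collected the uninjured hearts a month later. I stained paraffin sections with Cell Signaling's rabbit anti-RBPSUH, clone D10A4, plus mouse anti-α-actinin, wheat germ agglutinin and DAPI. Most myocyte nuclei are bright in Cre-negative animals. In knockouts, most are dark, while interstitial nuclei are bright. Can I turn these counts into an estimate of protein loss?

Yes, you can score these slides in the ordinary way. Dark nuclei become misleading when resting heart is stained with T6709, which appears to report Notch activation and can leave cells blank although they contain RBPJ. Your clone is D10A4, which detects total RBPJ, also called RBPSUH. Your bright control nuclei confirm that the protein is detectable at rest.

Code the slides to hide genotype, and sample comparable ventricular regions at the same exposure. Identify myocyte nuclei from α-actinin, cell outlines and DAPI before viewing the RBPJ channel. Apply one positivity threshold throughout.

For each knockout, divide its positive myocyte fraction by the mean control fraction and subtract the result from one. This allows for nuclei that fail to stain even with an intact gene. Report the variation between animals, treating each mouse as a replicate.

Experience with RBPJ antibodies differs among labs, so confirm as you go that interstitial nuclei remain positive in every scored field. Nothing you describe calls for another antibody or a repeat stain.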